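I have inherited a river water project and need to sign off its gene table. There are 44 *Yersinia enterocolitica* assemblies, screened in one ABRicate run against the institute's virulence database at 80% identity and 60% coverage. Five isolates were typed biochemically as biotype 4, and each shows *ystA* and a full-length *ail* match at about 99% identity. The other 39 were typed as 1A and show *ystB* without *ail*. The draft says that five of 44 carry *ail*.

Do I believe the 39 negatives? I would doubt them if the search could not recognise this species' version of the gene. That can happen with standard VFDB at these cutoffs, where *Y. enterocolitica* carriers may all come out blank while other virulence genes, and *ail* in *Y. pseudotuberculosis*, appear as expected. In that situation I would withhold the count until I had tried a same-species carrier and checked annotations.

Here, though, the five biotype 4 isolates matched at about 99% in the very same run. Our reference is therefore close to the *Y. enterocolitica* gene, and the batch already contains the positive controls I would have asked for. The remaining evidence agrees, because the negatives are biotype 1A with *ystB*, and no isolate has *ystA* without *ail*.

I will keep five of 44. All that remains is to record the database version and thresholds, mention the agreement with biochemical typing, and sign off. The wording will describe gene carriage only, since lacking *ail* does not establish that an isolate is harmless.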